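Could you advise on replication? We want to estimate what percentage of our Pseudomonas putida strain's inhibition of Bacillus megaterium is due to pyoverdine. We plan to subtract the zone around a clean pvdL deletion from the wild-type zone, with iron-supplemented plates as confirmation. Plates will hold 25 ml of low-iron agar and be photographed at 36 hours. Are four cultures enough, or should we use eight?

Your subtraction assumes that the mutant lacks exactly one thing. When functions rely on common parts, removing one part takes several away, and the difference contains them all. In the scaffold protein TKS5, a double mutation makes a modest contribution from lipid binding look essential for localisation, because a protein association is lost too.

Your difference could similarly include another antimicrobial that needs the pyoverdine pathway, perhaps for machinery or signalling. Nobody knows how common that is, but you could calculate nearly 100% for a compound that does very little. Iron would agree, since it turns off the same pathway, and eight cultures would just narrow the error bars.

This design measures dependence on the pathway, so start with four and spend the spare plates on pyoverdine itself. Purify it, verify it by HPLC, and run doses covering your strain's output on the same lawn and agar, alongside solvent and iron-saturated controls. Check whether another low-iron medium gives pyoverdine without activity. Credit it with the zone only if natural amounts reproduce the inhibition and the activity purifies with it.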